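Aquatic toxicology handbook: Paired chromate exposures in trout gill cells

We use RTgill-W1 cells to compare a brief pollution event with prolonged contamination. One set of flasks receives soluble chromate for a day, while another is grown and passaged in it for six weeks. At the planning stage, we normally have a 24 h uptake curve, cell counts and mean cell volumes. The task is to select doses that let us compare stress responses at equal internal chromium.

A hasty upward projection from day one could overload the brief arm, making a difference in burden look like an effect of duration. Passaged human A549 cells can settle near a third of their 24 h level despite redosing and reduced growth. Evidence is sparse and the ratio may not apply to trout cells, so establish their level directly.

1. Pilot the prolonged arm for at least two weeks, including passaging, and measure weekly until the level is steady. Chromium trapping alone does not predict the plateau.
2. Standardise harvest density, medium volume and time since dosing, because each may shift the reading.
3. Divide chromium amount by total cell volume and subtract untreated background, so that burdens are comparable.
4. Multiply an acute test dose by chronic burden / acute test burden. This gives a starting dose, which may be below the chronic dose.
5. Test doses on both sides at the chronic harvest density and interpolate, since uptake may not be proportional.
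6. Confirm the match in sister flasks at the end. Also sample cells and spent medium between feeds, because harvest readings can miss peaks and depletion.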